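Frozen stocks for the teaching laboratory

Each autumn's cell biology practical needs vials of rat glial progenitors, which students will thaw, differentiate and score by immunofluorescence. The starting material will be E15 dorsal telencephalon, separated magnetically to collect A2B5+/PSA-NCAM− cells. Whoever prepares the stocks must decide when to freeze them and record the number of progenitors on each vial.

1. Before freezing, grow the sorted cells for seven days on fibronectin/laminin, passaging twice. The fresh fraction is mostly neurons, because some neurons in this tissue also display A2B5. This week makes them undetectable by staining.
2. Use DMEM-F12 with Bottenstein–Sato additives and 10 ng/mL bFGF throughout. Neurons fare badly in it, whereas replacing bFGF with PDGF-AA keeps them alive.
3. Stain a sample on day seven to document identity, expecting A2B5, nestin and Sox2 without βIII-tubulin.
4. Freeze that culture, labeling the vials from the day-seven count.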